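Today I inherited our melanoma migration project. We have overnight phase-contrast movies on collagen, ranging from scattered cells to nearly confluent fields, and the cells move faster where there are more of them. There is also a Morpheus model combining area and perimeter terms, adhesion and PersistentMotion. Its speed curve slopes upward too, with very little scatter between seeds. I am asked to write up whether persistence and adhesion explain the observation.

These simulated speeds come from pixels changing owner, one copy attempt at a time, after which each owner's pixels are averaged into a centroid. Nothing in this model obliges those pixels to remain joined. A propelled cell facing a blockage could cross it in pieces and be recorded as fast. Every seed would share that fault, so the small scatter does not reassure me.

I will start by watching the crowded runs with every cell in its own colour. Then I will count connected components per cell, respecting the wrapped edges, and plot the share with more than one against density.

The step that matters most is to add ConnectivityConstraint and redo the entire series with no other edits. This can turn a rising curve into a falling one. How large the effect is at our settings is unknown, so I have to measure it. The constraint also forbids some moves, so I will check solitary cells against the sparse movies, recalibrate if necessary, and try a plausible spread of propulsion strengths and contact energies.

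If the rise goes when the fragments go, I will treat it as an artefact. If it stays, I will remove ingredients individually to locate its cause.

I also need persistence. Using each field's observed density, I will discard equilibration and sample movement every 50 Monte Carlo steps. From unit headings e, I will compute C(τ) = ⟨e(t)·e(t+τ)⟩, fit φ·exp(−τ/τp) excluding zero lag, and inspect the fit. Speed climbing without τp would deepen my suspicion. Both should follow the movies, as should clustering and neighbour alignment.

Should intact cells fail, I will study the movies for missing behaviour. Pseudopods that pull and stick at their tips are a candidate, although support is only qualitative and narrow. Even a good match would leave soluble signals to be tested experimentally.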